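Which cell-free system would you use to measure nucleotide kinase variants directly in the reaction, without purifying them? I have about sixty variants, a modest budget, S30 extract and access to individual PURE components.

I'd use PURE assembled from your individual components, leaving out the kinase that matches your activity. S30 is cheaper, but its endogenous kinases and phosphatases would swamp weak variants and consume your products.

Standard PURE contains nucleoside diphosphate kinase (NDK), myokinase and creatine kinase, so the recipe depends on your target:

- For NDK variants, omit NDK and supply about 2 mM each of ATP and GTP, plus CTP and UTP for transcription. Leave out trigger factor too if your recipe includes it, since this chaperone is dispensable and can carry host NDK even after repurification.
- For adenylate kinase variants, omit myokinase. AMP from tRNA charging will accumulate, so keep expression short.
- For other monophosphate kinases, try the complete mix first, since background on your substrate may already be low.

Express each variant from a PCR product with a T7 promoter, at roughly 5 to 10 nM in 5 to 10 µL, for two hours at 37°C. Then dilute into assay buffer, trying 100-fold and 1,000-fold first. This reduces nucleotide carryover and lets one reaction supply all your assay replicates.

For monophosphate kinases, follow NADH loss at 340 nm using pyruvate kinase and lactate dehydrogenase, starting with 1 mM ATP, 1 mM phosphoenolpyruvate, 0.2 mM NADH and 5 mM magnesium. For NDK, measure ATP formation from ADP and GTP with luciferase. Leftover myokinase, and creatine kinase with creatine phosphate, also turn ADP into ATP, so include a blank without GTP.

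Before committing all sixty, run wild type, a catalytically dead mutant and a no-DNA reaction. Ribosomes and purified factors can carry trace kinases, so if the blank is high, assay them individually and omit or repurify the culprit. For NDK background, try two stringent affinity passes for tagged proteins and washes with 0.33 M KCl and 1% Triton X-100 for ribosomes, then recheck yield, which cleaning can lower. A small luminescent tag such as HiBiT lets you normalise for expression, which matters because active variants can boost their own synthesis in a depleted mix.

If omitting a kinase cuts yield too far, add back the minimum needed and subtract its background. S30 becomes the better choice if your enzymes are thermostable enough to survive heating away the host activities, or use a substrate that E. coli enzymes barely touch.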